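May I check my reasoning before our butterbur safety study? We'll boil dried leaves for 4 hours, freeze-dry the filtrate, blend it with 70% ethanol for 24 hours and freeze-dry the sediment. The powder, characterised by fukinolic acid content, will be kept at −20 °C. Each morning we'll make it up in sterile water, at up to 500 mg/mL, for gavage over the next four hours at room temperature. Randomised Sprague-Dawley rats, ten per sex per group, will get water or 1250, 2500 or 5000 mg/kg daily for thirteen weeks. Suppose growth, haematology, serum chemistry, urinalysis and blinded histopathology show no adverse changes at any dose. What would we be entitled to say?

A clean result is informative only if the rats received the stated material. Fukinolic acid can oxidise or hydrolyse in water, but this powder has already been through four hours of boiling, is stored frozen and is made up daily. Four hours at room temperature is unlikely to remove enough to alter the dose meaningfully, and prolonged storage in solution never arises. The top concentration requires 10 mL/kg, an acceptable gavage volume.

The other concern is what the powder represents. Butterbur can contain hepatotoxic pyrrolizidine alkaloids, but water extraction leaves much of the lipophilic material behind, and keeping the sediment from 70% ethanol should discard much of the soluble alkaloid. This could make the powder considerably safer than the leaf. It limits extrapolation without weakening the finding for the powder itself, and fukinolic acid content says nothing about residual alkaloids.

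The supported statement is that this preparation caused no observed adverse effects in male or female Sprague-Dawley rats over thirteen weeks of daily gavage, giving a no-observed-adverse-effect level of 5000 mg/kg/day, the highest dose tested. That conclusion does not extend to other butterbur products, or establish reproductive, genotoxic, lifetime or human safety.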